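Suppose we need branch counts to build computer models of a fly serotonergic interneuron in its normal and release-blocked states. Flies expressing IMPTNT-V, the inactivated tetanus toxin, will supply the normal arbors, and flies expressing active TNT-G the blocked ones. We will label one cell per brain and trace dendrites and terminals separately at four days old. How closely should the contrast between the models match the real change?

Overlap with the neuron's bilateral partner is the usual tracing worry, but labelling a single cell removes it.

More consequential is that a manipulated group has been chosen to define normality. A stand-in for the untouched state may have effects of its own, and when these resemble the treatment's, the two states appear closer than they are. Fly larvae show this in their behaviour: inactive tetanus toxin can weaken their attraction to pheromones, possibly through indirect toxicity, leaving them between normal and silenced animals.

Here any such shift would be built into the "normal" model. Expect the contrast, if it errs, to be too small. A control displaced a quarter as far as the active toxin would hide a quarter of the change, although the actual fraction must be measured.

IMPTNT-V can slightly alter branching and may retain some activity, though evidence is limited to one cell type. Trace a third genotype carrying only the driver and reporter, in the same background, and build the normal model from it. For each compartment, compare both toxin lines with this baseline and with each other, giving confidence intervals. Pool IMPTNT-V arbors with the normal set only if the interval excludes any shift that would matter to the model.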